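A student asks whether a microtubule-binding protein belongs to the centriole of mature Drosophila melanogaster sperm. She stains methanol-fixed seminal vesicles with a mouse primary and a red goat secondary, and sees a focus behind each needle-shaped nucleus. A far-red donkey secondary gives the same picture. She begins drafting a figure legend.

Calling the protein centriolar now would credit the primary with a signal it may not have produced.

**Question 1. Why does agreement between the secondaries prove so little?**

Both are mammalian IgG. Most goat and donkey conjugates decorate this part of mature sperm when no primary is added, across dyes and target species.

**Question 2. How should she restain?**

She should use an anti-mouse reagent made of alpaca VHH or chicken IgY, as those examined do not share the behavior. A dye-coupled chicken primary would eliminate whole mammalian IgG altogether, at some cost in brightness. Support for these options is narrow, and for direct coupling it is indirect, so she must check her own reagent.

**Question 3. What would justify her legend?**

Mature sperm given the new secondary alone must show no focus under the same staining and imaging conditions. Spermatocytes are no substitute, as they can be negative with either kind of reagent. Matched nonimmune mouse IgG should also give nothing, and the real stain should disappear from sperm lacking the protein.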